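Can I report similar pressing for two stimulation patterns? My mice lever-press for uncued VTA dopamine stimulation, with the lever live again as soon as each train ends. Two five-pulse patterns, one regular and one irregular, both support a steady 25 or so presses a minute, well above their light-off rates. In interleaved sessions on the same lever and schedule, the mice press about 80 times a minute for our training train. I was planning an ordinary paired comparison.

Yes, go ahead with the paired comparison.

Similar rates become misleading when both trains drive the animals about as fast as they can press. That can happen with an immediately re-armed lever, where 4, 8 and 16 pulses at 25 Hz may look alike. The remedy then is a lockout of about 1 s after train offset, or possibly a moderate press requirement. Either needs a local pilot, since results vary between labs.

Your mice, however, press roughly three times faster for the training train under the same conditions. Both test patterns therefore sit far below their speed limit, and both are above the light-off floor. Rates have room to move in either direction, so there is no reason to change your schedule.

Take each mouse's counts from the same stable window for both patterns, square-root transform them, and run your paired test. Report the difference with its confidence interval, which shows how large an effect remains plausible. Plot the training and light-off rates alongside so that readers can see the available range.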